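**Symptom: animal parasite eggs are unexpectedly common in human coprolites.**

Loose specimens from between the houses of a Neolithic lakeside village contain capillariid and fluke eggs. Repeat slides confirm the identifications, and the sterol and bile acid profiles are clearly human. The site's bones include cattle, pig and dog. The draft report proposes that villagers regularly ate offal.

Rechecking the lipids is the usual response, but even clean human profiles occur in specimens rich in dog DNA. These could be scavengers' meals.

Shotgun sequence the interiors, including specimens without unusual eggs. Count deduplicated dog (D) and human (H) reads, and confirm short fragments with terminal C-to-T damage. Judge D/(D+H) against blanks, sediment and securely attributed coprolites, as no threshold is established. Remove dog-dominated specimens from human totals, reporting them as conflicting and possibly canine. Unresolved specimens show that the parasites occurred locally, but cannot establish what people ate.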